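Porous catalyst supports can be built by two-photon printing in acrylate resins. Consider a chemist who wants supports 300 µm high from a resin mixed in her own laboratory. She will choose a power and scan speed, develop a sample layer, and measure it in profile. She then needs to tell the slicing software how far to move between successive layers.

That distance should come from developed stacks. In LCM-BA740 under a 4× objective, one layer's height can exaggerate usable spacing about fivefold, and extra power cannot save the resulting stunted or missing blocks. For an untested resin, print a single layer plus 300 µm blocks at the planned spacing and at a half, a fifth and a tenth of it. Develop normally and inspect from the side. If even the single layer and tightest block vanish, fix exposure or adhesion and repeat. Otherwise, adopt the widest spacing giving intact blocks near 300 µm.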